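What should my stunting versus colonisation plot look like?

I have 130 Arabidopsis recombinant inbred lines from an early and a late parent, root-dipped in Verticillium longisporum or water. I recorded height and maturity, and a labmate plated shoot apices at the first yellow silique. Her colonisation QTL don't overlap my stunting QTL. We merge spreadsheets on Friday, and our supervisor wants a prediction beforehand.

Most people would start from the QTL map and predict a shapeless cloud. That overlooks development time, which can connect traits with separate loci.

Correlate days to maturity in your water controls with relative height (inoculated/control), have your labmate correlate those same dates with colonisation, and multiply the answers. Slow lines can lose more height yet harbour less fungus, making both coefficients negative. My provisional prediction is therefore about +0.3 between relative height and colonisation, with the healthiest-looking lines tending to be most colonised. This may not hold in every cross, so check both signs.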